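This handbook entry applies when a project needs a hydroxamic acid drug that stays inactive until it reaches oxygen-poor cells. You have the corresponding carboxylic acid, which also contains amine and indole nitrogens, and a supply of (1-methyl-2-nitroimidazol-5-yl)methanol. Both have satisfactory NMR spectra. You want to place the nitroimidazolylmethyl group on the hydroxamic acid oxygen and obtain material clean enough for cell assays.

Build the hydroxamic acid before attaching the mask. The familiar N-hydroxyphthalimide route guarantees an oxygen linkage, but here it passes through an unstable O-substituted hydroxylamine. How and how fast that compound decomposes is unknown, so do not rely on cold handling.

1. Protect the amine and indole nitrogens with Boc groups so that they cannot compete in the alkylation.

2. Stir the acid with carbonyldiimidazole (1.5 equivalents) in dry THF for one hour at room temperature to activate it. Add hydroxylamine hydrochloride (2 equivalents) and stir for 18 hours. Expect 50–65%.

3. Separately, convert the nitroimidazolyl alcohol to its chloride to provide a leaving group. Treat the product as a potent alkylator.

4. Deprotonate the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes. Add the chloride, allow the mixture to reach room temperature, and stir for 18 hours. Begin with 1.0–1.1 equivalents of each reagent, using less if dialkylation appears. Expect 70–85% O-alkyl product, so fear of N-alkylation should not deter you. Keep batches small and never heat them, because sodium hydride in DMF can undergo thermal runaway.

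5. Check by LC-MS, where one alkylation adds 139 Da and two add 278 Da. Since N- and O-alkyl isomers weigh the same, confirm an oxygen-bound methylene by carbon NMR and loss of the ferric chloride color.

6. Remove the Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane for about one hour at room temperature. Purify by reversed-phase HPLC. Expect 50–60%, or around 20–30% overall.

7. Look for free drug by HPLC, because even traces reduce apparent hypoxia selectivity.

These yields rest on a single protected cinnamic scaffold, and sodium hydride may not be the best base. Pilot each new substrate.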